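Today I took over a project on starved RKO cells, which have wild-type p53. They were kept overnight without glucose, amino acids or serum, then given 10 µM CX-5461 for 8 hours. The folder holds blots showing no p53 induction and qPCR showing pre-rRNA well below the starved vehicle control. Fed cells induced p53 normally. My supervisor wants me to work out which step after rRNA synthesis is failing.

A rushed report could claim a downstream block when the drug had never depleted pre-rRNA at all. That is the danger in glutamine-deprived cells given 1 µM, where both readouts can sit at vehicle levels and a higher dose can bring both back.

But my pre-rRNA is clearly down, and the comparison is against vehicle in the same starvation medium. This dose is doing its first job. My supervisor's reading is sound, and I can go straight to the later steps without another dose search.

Translation is my leading suspect. Cells lacking all those nutrients probably make too little new uL5 and uL18 to restrain MDM2, and they may make little p53 too. I'll compare protein synthesis in fed and starved wells with a short puromycin pulse. In parallel, I'll add an MDM2 inhibitor to see whether p53 can accumulate when its degradation is blocked.

I'll keep 10 µM and harvest without refeeding, because returning glutamine can induce p53 and erase the very state I want to explain.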